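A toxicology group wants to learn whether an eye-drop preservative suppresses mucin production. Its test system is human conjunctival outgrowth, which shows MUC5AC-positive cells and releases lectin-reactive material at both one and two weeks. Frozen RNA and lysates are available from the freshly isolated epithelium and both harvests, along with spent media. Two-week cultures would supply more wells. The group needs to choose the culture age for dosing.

A preservative can suppress production only where production continues. To establish that, start from the cell's mucin balance:

Change in store = synthesis − release − degradation.

With synthesis at zero, a store can still stain and feed release. Both signals can thus survive when MUC5AC transcript is undetectable and full-size protein nearly gone, and a suppressive preservative could look harmless.

Synthesis requires message, so measure that first. Each efficient PCR cycle doubles the product, making relative abundance proportional to 2^−ΔCq, where ΔCq is MUC5AC Cq minus the mean Cq of stable reference genes. Dividing by the same donor's fresh value gives:

Retained expression = 2^−(ΔCq of culture − ΔCq of fresh cells).

Smaller immunoreactive species can linger, so quantify only the blot smear around 500 kDa and above, again against fresh cells. Then measure the balance's observable terms, stored and released mucin, per cell protein with equal collection intervals.

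Dose only within a period when untreated cultures sustain all four measures. Neither age may qualify, since much loss occurs in week one. Cutoffs are unvalidated, so derive them from pilot donors and sister wells.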